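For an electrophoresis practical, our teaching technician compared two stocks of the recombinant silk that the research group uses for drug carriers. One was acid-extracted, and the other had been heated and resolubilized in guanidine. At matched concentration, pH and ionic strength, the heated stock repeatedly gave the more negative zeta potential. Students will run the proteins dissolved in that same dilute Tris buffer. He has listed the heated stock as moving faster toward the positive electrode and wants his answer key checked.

His answer stands. Solution readings can mislead when silk is salted out into spheres, where acid-extracted material spared guanidine may become about twice as negative and bind substantially more doxorubicin. In that case, one measures the spheres themselves, and does so again after any guanidine treatment used to match their size and surface. These students, however, will run dissolved protein in the buffer he tested, so no assembly step intervenes to reverse the order. He measured the relevant material and can print the key as written.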